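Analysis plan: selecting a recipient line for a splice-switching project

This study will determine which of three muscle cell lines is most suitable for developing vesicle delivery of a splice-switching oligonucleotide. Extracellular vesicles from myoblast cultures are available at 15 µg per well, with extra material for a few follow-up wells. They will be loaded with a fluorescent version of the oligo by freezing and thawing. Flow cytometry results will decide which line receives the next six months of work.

Loaded vesicles will go onto cells without purification. Ultracentrifuging 15 µg can strip out nearly all vesicle-associated fluorescence, which would leave us choosing among three background readings.

Each test well will contain about 100,000 cells and a whole 20 µL loading reaction, including its 1 nmol of oligo, in a final 250 µL. Every line will have its own vesicle-free control at the same 4 µM, since lines may differ in uptake of naked oligo. Untreated and lipofected wells will also be included. Cells will be washed and analysed at 4 hours.

The selection score will be mean fluorescence with vesicles minus mean fluorescence with oligo alone, calculated within each line. We will also report the percentage of positive cells. Small differences will prompt a vesicle dose titration before any line is rejected.

If free oligo enters a line readily, we will scale up and purify, first verifying recovery on aldehyde/sulfate latex beads because published guidance on losses is sparse. The chosen line will still need a splicing assay, as fluorescence does not demonstrate functional delivery.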